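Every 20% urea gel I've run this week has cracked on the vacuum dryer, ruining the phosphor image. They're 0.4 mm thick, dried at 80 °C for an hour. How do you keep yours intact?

I'd skip drying, since 20% gels crack easily and phosphorus-32 images well from a wet gel. Leave the gel on one plate or lift it onto old X-ray film, wrap it smoothly in plastic, and expose for one to a few hours. For overnight exposures, freeze the cassette at −20 °C with the gel on film to limit diffusion. Keep the screen dry, and let the cassette warm before opening.

If you need to dry, as you would for sulfur-35, these are the likely culprits in order:

- The vacuum is being released before the gel is dry. Allow about two hours, and don't lift the cover to check. Lift it at the end before stopping the pump.
- The vacuum is weak or fluctuating. Empty the trap, check the seal and avoid a shared line, especially if the dryer worked until this week.
- Urea and rapid heating are making the gel brittle. Soak for 15 to 20 minutes in 10% methanol, 10% acetic acid and 3 to 5% glycerol, then dry at 60 to 65 °C. Very short RNAs can wash out, so expose wet for those.
- Trapped air is starting cracks. Roll out bubbles between the gel, 3MM paper and wrap.

Try a blank gel first. If it still cracks, use another dryer or drop to 15% if your products resolve.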